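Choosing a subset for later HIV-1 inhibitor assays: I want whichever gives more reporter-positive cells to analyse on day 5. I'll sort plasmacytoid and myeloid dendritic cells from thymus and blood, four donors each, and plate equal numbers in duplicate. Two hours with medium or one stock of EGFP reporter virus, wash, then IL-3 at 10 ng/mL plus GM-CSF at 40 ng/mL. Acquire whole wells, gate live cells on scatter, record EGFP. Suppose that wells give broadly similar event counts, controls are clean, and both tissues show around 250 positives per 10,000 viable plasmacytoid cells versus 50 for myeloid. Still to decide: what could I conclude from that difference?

I'm thinking about where this kind of readout works best: robust cell lines that survive evenly, come out of the well easily and have little background fluorescence. Sorted primary dendritic cells don't guarantee any of that, so I want to see which assumptions matter here.

Survival comes first. If infected myeloid cells died preferentially, a live gate would discard them and understate their susceptibility. But each subset has its supporting cytokine, IL-3 for plasmacytoid and GM-CSF for myeloid, and equal inputs give broadly similar whole-well counts. To cancel the advantage in yield, the myeloid wells would need five times as many viable cells, which is hard to square with those counts unless the plasmacytoid events were mostly debris, and scatter would show that. Selective loss of a small infected fraction could escape notice, but those cells would be unavailable on day 5 anyway. That limits what I can say about mechanism without changing the choice.

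Next I consider whether green really means reporter expression. Myeloid cells can be autofluorescent, and dendritic cells take up virions. However, the medium controls are clean, and washed-off or ingested inoculum is unlikely to give a distinct bright population five days later. Background would have to supply about 200 of the 250 positives, in both tissues, to erase the gap. The reverse-transcriptase inhibitor control in the later assays will check this directly.

I'd conclude that, with this stock and these cytokines, plasmacytoid cells give about five times as many analysable reporter-positive cells on day 5, 2.5% versus 0.5%, from both thymus and blood. I'd choose them, from whichever source is easier to obtain, and budget roughly 40,000 recovered viable cells per 1,000 positives. I wouldn't claim fivefold greater entry or intrinsic susceptibility, or extend the ranking to other HIV-1 strains, but the selection doesn't require either.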